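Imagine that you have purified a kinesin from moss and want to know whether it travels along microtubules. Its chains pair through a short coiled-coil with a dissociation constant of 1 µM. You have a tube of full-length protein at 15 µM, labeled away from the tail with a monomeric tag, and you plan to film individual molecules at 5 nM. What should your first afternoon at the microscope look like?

Build the chamber and find focus while the motor is still concentrated. Then dilute, load straight away, and go back to the concentrated tube for every new chamber.

Why the hurry? An equilibrium calculation says that about 83% of chains are paired in your tube and 1% at imaging concentration, so you might expect nothing to move. But pairs take time to come apart. The excess decays as exp(−k_off·t), and a dissociation constant, being a ratio of two rates, cannot tell you either one. Assuming a textbook on-rate just hides the guess. And if many molecules are autoinhibited, you can still film the few that are active.

Full-length myosin X also pairs weakly and inhibits itself, yet handled this way it walks with no cargo or artificial zipper. The evidence covers only that motor, and its dimer lifetime is unmeasured. Your kinesin might separate before you can load it. So follow runs per microtubule length per minute over time, using unbleached fields, and compare with a dilution left standing. Do that before redesigning the protein.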